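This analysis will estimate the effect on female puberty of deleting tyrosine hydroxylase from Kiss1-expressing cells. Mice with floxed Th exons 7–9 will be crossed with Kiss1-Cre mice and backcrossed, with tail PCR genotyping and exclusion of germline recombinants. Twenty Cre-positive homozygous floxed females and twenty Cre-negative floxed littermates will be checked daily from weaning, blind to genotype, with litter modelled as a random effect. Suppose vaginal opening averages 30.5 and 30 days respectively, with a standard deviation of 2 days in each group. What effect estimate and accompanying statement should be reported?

Let's start with the arithmetic. The difference is 0.5 days, and its standard error is 2 × √(2/20), or about 0.63 days. That gives us a 95% interval of roughly −0.8 to +1.8 days, with p around 0.4, although the litter model will adjust this somewhat.

Now we ask what else separates the groups. Both carry the floxed alleles, so those cancel, but only one carries Cre. If it is a knock-in, those females also lack one working Kiss1 copy. Heterozygotes generally reach puberty at about the normal age, and any small delay would add to our estimate. To conceal a substantial effect, it would need to offset a similarly large advance from Th deletion, which is unlikely.

Could Cre also delete Th in neighbouring dopamine neurons or elsewhere? Excluding germline recombinants removes the whole-body case, though it leaves local recombination possible. That would matter for attributing a clear phenotype. Here, it would have to produce an opposing effect of almost matching size, so it is a poor explanation for the near equality. Staining for TH loss in Kiss1 cells is still the appropriate confirmation that the deletion worked, since tail PCR cannot show that.

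We should report that vaginal opening was an estimated 0.5 days later in conditional knockouts (approximate 95% confidence interval, 0.8 days earlier to 1.8 days later), with no detectable effect on its timing. The data argue against a shift of about two days or more, but allow a smaller one. The statement applies to vaginal opening, since first ovulation and fertility were not measured.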